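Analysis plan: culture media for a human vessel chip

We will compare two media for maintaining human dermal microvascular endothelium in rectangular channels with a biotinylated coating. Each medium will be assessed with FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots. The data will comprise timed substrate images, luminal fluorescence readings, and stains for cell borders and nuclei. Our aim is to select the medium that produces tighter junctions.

A capture signal sums tracer arriving by every route, so it follows size only among tracers that travel the same way. The proteins are sieved at junctions, but the dots appear to pass through cell bodies. At baseline, their apparent permeability can be roughly quadruple that of the much smaller, albumin-sized avidin. Treating them as a probe for large gaps could make us reject a good medium. We will therefore choose the medium on protein permeability alone and analyze dots as a separate outcome.

1. We will use cell-free channels to verify that fluorescence is proportional to concentration and that binding capacity greatly exceeds the tracer delivered.
2. We will perfuse each tracer at about 0.1 µM in 1% albumin and record luminal intensity, I₀.
3. We will measure captured intensity, I, every two minutes for about twenty minutes, briefly flushing before each image.
4. Because capture is cumulative, we will fit the slope and calculate P = (dI/dt)(V/A)/I₀. For width a and height b, V/A = ab/[2(a+b)]. Both intensities will represent tracer amounts in the same segment.
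5. We will finish with 10 nM platelet-activating factor to expose protein leak sites, which are faint at rest. On overlays with borders and nuclei, lines and corner spots will be scored as junctional, and diffuse deposits as possibly transcellular.
6. We will run biotin-free controls, since dots held in thin cytoplasm can mimic captured dots, including their sparing of nuclei. Dot values will be labeled apparent until capture is confirmed.
7. We will stain the glycocalyx with lectin in both media, because its loss may increase dot permeability severalfold with little change for avidin.

The expected ratio rests on one rat cell type and one dot formulation, without convection across the wall. Our overlays and controls will determine whether the interpretation suits these human cells.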